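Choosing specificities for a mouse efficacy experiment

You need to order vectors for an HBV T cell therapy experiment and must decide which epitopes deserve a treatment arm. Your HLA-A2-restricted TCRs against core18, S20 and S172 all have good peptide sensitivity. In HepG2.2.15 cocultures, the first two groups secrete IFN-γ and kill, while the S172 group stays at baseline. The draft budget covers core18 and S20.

Ordering now would exclude S172 on what may be a false negative. S172 receptors can miss HepG2.2.15 yet recognize other envelope-expressing cells. Scarce antigen plus modest avidity may be responsible, with a possible contribution from cell background, although few receptors have been examined. Responses to core18 and S20 do not establish S172 presentation.

Before fixing the arms, retest on envelope-rich HepG2-SML and on HLA-A2-positive HeLa transfected with full-length, epitope-matched S. Include HepG2.2.15 and antigen-free versions of both backgrounds. Use one TCR-positive cell per target down to one per fifty, and read IFN-γ and viability, at 72 hours for the hepatoma lines.

Count a failure only where another S172 receptor responds specifically, and exclude anything that attacks antigen-free cells. If every candidate remains silent, increase expression and try a further background, leaving the epitope undecided meanwhile.

Rank responders within each epitope by function, including in purified CD4 cells. Assign the arms after confirming the leaders on infected HLA-A2-expressing HepaRG.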